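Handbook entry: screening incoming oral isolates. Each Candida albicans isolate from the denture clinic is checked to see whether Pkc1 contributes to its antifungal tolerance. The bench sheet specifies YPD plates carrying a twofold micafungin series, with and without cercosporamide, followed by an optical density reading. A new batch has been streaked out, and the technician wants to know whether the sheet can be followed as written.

Follow the sheet. Cercosporamide can give false negatives with terbinafine, and reportedly protects hypersensitive mutants from it, so that drug calls for staurosporine. These plates contain micafungin, an established partner for cercosporamide.

1. Titrate cercosporamide alone and keep the highest dose allowing about 90% of normal growth, so that its own toxicity does not dominate the assay.
2. Prepare the micafungin series with and without that dose. Include concentrations that alone inhibit growth by less than half, because they leave room to see enhancement.
3. Include a strain known to respond, so that an inactive stock is not mistaken for a negative isolate.
4. Read OD600 after 48 hours at 30°C to keep batches comparable.
5. Subtract blanks and divide by the matching micafungin-free control, which accounts for the inhibitor's own growth cost.
6. Compare the lowest concentrations reducing growth by 80%. A decrease with cercosporamide supports Pkc1 involvement, although firm attribution in a new isolate needs genetic confirmation.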